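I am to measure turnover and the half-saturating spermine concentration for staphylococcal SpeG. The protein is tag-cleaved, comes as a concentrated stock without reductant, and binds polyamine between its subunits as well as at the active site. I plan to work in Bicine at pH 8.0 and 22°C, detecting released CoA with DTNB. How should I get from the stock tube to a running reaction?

That extra site means the substrate can regulate the enzyme that consumes it. Such a protein may adopt different forms with and without substrate, and if it switches slowly, a short assay partly measures how it was kept beforehand.

My habit would be to dilute in plain buffer and add enzyme last. But polyamine orders an allosteric loop in SpeG and alters its assembly, which probably primes it. Starting without that exposure can understate catalytic efficiency roughly a thousandfold and make the spermine curve sigmoidal. I would describe a feeble, cooperative enzyme and miss the fast, hyperbolic one.

So spermine stays with the protein throughout. I'll dilute to 100 µg/mL in 4 mM spermine, then make a 40 nM monomer working stock in 0.4 mM. That goes twentyfold into twice each test concentration, and I'll count the 10 µM final carryover. I'll pre-incubate 50 µL per well and start with 50 µL of 2 mM acetyl-CoA, cutting time or enzyme to keep consumption near 10%. The necessary wait isn't established, so I'll extend it until rates stop changing. Since priming may not explain the whole gain, I'll run an otherwise identical unprimed series and report the order of addition for both.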